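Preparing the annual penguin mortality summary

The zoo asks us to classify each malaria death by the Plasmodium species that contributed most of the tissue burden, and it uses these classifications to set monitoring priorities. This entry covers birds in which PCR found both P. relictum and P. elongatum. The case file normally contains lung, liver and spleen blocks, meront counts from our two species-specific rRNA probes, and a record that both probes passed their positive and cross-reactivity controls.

Classify a case only after comparing its combined species counts with a genus count. A probe can pass its controls yet miss meronts in a mixed infection, so the larger count may simply belong to the better-detected species.

1. Cut four consecutive thin sections per block. Use the relictum probe, the genus probe, the elongatum probe, and haematoxylin and eosin, in that order. Never omit the genus section, because losses appear in some birds and not others.

2. Run several single infections of each species alongside them. Species density divided by genus density estimates each probe's relative sensitivity.

3. Count meronts per unit area in matching regions, recording relictum as A, elongatum as B and genus as G. Ignore blood stages, which sit within vessels and are no larger than blood cells, as they are not tissue burden.

4. Record A/G, B/G and the unassigned fraction, 1 − (A + B)/G, for each organ. Count repeated genus sections to learn how much disagreement sampling causes.

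5. Accept A/(A + B) when the sum agrees with G. If it is clearly higher, investigate cross-hybridization or a weak genus stain.

6. When it is lower, give the relictum share as A/G to 1 − B/G, since the missing meronts could belong to either species. Name a predominant species only when its lower bound clearly exceeds half. Otherwise, enter "mixed, predominance unresolved" in the summary.

7. Never allocate the remainder proportionally, which would restore the original bias. Divide by control sensitivities only if they are stable across specimens and the corrected sum matches G. Persistent gaps may justify probes against another rRNA region.

8. Enter detection alone for cases lacking a genus slide, because sparse labelling may reflect the probe.

Tell the zoo that these calculations are not formally validated. The ranges fail if a third species is present or the genus probe favours one species.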